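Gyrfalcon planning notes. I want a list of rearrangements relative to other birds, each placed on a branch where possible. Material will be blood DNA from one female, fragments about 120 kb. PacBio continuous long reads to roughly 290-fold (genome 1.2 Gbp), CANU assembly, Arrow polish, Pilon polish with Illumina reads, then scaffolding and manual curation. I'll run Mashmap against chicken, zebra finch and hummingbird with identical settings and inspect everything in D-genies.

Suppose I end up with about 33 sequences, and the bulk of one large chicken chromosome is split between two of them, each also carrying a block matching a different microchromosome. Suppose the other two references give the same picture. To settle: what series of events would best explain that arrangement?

If my history proved wrong despite three agreeing references, where would I look? All three comparisons share one gyrfalcon assembly, so none could expose an error in it.

I might have joined unrelated chromosomes. However, I would need two false joins to survive roughly 290-fold long-read coverage and curation, in a relatively repeat-poor genome. That seems unlikely, especially as falcons have unusually few chromosomes and are known for microchromosome fusions. Reads spanning each junction would settle it.

Alternatively, I might have missed a join. With about 26 chromosome pairs plus a distinct W, my 33 sequences probably include some fragments. If these two belonged together, the apparent fission would vanish. Still, that requires one of a few leftover breaks to fall here, and several ancestral macrochromosomes really are split in falcons. I favour a real split, and would check for telomeric ends or separate Hi-C domains.

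Could the history be shorter? A fusion followed by a reciprocal translocation takes only two steps. But such translocations are uncommon in bird evolution, so I would favour that route only if pieces of the same microchromosome appeared on both sequences.

My best explanation is one fission of the ancestral macrochromosome and two fusions, each joining one piece to a different microchromosome, in an order I cannot determine. Since zebra finch is closer to falcons than either other reference and shares their arrangement, I would place all three events on the falcon lineage after its split from parrots and songbirds. Calling them gyrfalcon-specific would require other falcon genomes.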